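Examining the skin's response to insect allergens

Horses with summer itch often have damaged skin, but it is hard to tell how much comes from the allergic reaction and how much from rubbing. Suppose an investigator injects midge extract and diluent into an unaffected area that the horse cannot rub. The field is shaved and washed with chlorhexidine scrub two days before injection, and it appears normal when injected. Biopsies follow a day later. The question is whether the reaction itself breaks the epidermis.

The detail that would catch a dermatopathologist's eye is the three days between razor and biopsy. Equine skin that has been shaved and scrubbed may still carry microscopic ulcers at that point, despite its normal appearance. The accompanying dermatitis is perivascular and mainly lymphocytic, with macrophages around vessels and under the ulcers, and variable numbers of neutrophils. Such changes could be mistaken for allergic injury, or could obscure it.

The investigator should therefore expect lesions at diluent sites and take two further biopsies, one from prepared skin that was never injected and one from outside the field. All are coded, and the epidermis is graded apart from the superficial and deep dermis. Comparable ulceration throughout the field implicates preparation. Only an excess at extract sites implicates the allergen, while a tie between ulcerated sites leaves the question open.

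A better design would use gentle clipping and reserve the razor for the moment of sampling. This is a reasoned precaution that needs checking by pilot biopsy, since healing time and the separate contribution of scrubbing remain unknown.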